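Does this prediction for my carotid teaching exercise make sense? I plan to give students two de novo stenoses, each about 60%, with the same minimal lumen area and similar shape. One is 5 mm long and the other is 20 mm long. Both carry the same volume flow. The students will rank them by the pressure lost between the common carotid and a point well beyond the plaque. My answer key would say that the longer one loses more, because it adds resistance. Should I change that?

Your key is right. At a given flow and lumen area, a longer narrowing loses more pressure, because blood rubs against the wall of a tight channel over a greater distance.

The resistance argument gets people into trouble when they extend it to Doppler velocity and expect a long lesion to read slower. In de novo carotid stenoses of at least 50%, longer lesions can actually read slightly faster, so velocity grading may make them look tighter than they are. It isn't established that length itself causes this, and results differ between labs. Anyone grading that way should record length, keep validated criteria and check their own cases before correcting.

Your students, though, are ranking pressure loss, with flow and area specified. They aren't estimating a lumen from a jet speed, so that difficulty never enters the exercise. Just avoid claiming that four times the length means four times the total loss, since there are also losses where the jet expands. Keep your answer that the 20 mm stenosis loses more pressure.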